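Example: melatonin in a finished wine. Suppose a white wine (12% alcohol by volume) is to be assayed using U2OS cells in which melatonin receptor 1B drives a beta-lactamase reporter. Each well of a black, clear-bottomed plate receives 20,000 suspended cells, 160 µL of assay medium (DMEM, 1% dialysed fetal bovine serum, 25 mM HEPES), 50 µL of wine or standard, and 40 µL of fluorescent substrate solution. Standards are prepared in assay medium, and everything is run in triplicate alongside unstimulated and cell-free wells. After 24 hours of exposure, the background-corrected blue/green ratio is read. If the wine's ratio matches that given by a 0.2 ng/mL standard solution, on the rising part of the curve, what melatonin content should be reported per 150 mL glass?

No melatonin content can be reliably reported from this match. The arithmetic gives 0.2 ng/mL × 150 mL = 30 ng per glass, since wine and standard undergo the same fivefold dilution, but it holds only if the cells respond equally in both.

Is there enough wine in the well to upset that? It makes up 50 of 250 µL, so the cells spend 24 hours in 2.4% ethanol, roughly 0.4 M, while the standards contain none. Cell reporter assays usually keep solvent below about 0.5–1%. At this level, stress and altered signalling and protein synthesis are likely, possibly with some cell death. The wine also brings acids, sulfite and phenolics at a fifth of their original strength.

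The controls do not correct for this. The blue/green ratio compensates partly for cell number, but not for changed reporter expression. Cell-free wells address optical background, and unstimulated wells give the baseline of healthy cells. A suppressed response would make 30 ng an underestimate, although stress or poor retention of the dye could shift the ratio either way.

Extract the melatonin, evaporate the solvent and redissolve the residue in assay medium. Carry a spiked wine through the procedure to measure recovery, and check that viability matches the standards and that extract dilutions run parallel to the standard curve. Then multiply the recovery-corrected concentration in the original wine by 150 mL.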